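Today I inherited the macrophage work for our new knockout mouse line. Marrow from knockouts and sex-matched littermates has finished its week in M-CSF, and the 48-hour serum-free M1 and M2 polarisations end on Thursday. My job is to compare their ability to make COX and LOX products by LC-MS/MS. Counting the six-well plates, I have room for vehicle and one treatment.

The treatment is my biggest decision. There is A23187 in the freezer, but a quarter of an hour at 2.5 µM can be a feeble trigger for this cell type. Two nearly empty profiles would tell me little about genotype.

I expect substantially more from COX and the 5-, 12- and 15-LOX pathways with sterile-filtered *Staphylococcus aureus*-conditioned medium, so I will get a ready-made batch large enough for everything.

On Thursday I will switch the wells to 1.5 mL PBS plus 1 mM calcium chloride and pipette in 15 µL of either conditioned medium or uninoculated broth. After 3 hours at 37 °C, each supernatant joins 3 mL ice-cold methanol spiked with deuterated standards. More than 2 hours at −20 °C comes next, followed by centrifugation, acidification and C18 cleanup.

The evidence is slim and inconsistent across labs, and the longer incubation may explain some of the benefit. I will therefore check littermate cells for class-by-class induction over vehicle, normalised to protein, alongside viability and a cell-free blank. Poor results mean titrating dose and time.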